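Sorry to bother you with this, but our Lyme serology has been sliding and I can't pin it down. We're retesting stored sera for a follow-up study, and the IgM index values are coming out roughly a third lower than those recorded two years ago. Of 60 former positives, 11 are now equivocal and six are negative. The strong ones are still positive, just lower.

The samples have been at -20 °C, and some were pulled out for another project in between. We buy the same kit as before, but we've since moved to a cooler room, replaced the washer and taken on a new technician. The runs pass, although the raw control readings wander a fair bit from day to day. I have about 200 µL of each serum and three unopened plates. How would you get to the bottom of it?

My best bet is IgM loss from storage at -20 °C and repeated thawing. An index is relative to the kit calibrator, so room, washer and operator effects partly cancel, whereas sample decay doesn't. Next I'd suspect a kit lot shift, then cool incubation or harsher washing, which could also explain the wandering controls.

Before using any serum, compare new-to-old ratios for the sera that were pulled out and those left alone. A bigger drop in the former implicates thawing. Compare old and current calibrator readings and lot numbers too.

Then use one plate, split into separate runs, for four thawed sera, four untouched sera and an external control with an established index, ideally stored at -80 °C. Run them as you do now, then change one thing at a time: incubation at a controlled insert temperature, hand washing, and operator. Include calibrators and controls each time. About 20 µL per serum should cover it.

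If one change restores the values, fix that and retest with the remaining plates. If the external control reads correctly while the sera stay low, it's storage. If it also stays low, ask for another lot.

Lost IgM can't be recovered, so in that case use the original results as your baseline and don't count those 17 as seroreversions. Aliquot what remains at this thaw and move it to -80 °C.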